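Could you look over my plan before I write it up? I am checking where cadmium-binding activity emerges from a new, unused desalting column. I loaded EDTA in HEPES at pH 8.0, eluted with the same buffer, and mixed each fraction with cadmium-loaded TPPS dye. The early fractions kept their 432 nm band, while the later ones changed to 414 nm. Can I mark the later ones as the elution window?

Yes, you can. A missing 414 nm peak is misleading when protein binds the released dye and shifts it toward 432 nm, which is why protein samples call for 0.1% SDS. Your column has seen only EDTA and buffer, so keep your present reagent.

Subtract a blank of elution buffer plus reagent, plot the 414 nm absorbance against elution volume, and mark the region where it rises as the 432 nm absorbance falls. Report that as your window, and the early fractions as having no detectable chelator.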